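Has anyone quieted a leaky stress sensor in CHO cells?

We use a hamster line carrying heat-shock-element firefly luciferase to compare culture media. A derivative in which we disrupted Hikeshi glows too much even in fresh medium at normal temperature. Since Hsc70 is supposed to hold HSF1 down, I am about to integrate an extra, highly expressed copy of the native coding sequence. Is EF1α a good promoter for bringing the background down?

The protein's destination matters more than the promoter. You removed Hsc70's nuclear carrier, so making more of it will mostly enlarge the cytoplasmic pool. That does little to HSF1 in the nucleus, but it may prop up your unstable luciferase and leave the background higher than before.

Add a classical nuclear localization signal so that the chaperone enters through importin-α/β. Restoring Hikeshi is the other option, if your project allows it.

Before integrating anything, transiently titrate fluorescent fusions of the nuclear, native and export-tagged forms, and look at their distribution. Give the same doses to knockout cells expressing your firefly variant constitutively, and divide sensor output by that reference. Choose a nuclear construct dose that reduces the raw signal, the ratio and endogenous Dnajb1 mRNA. Then make sure the sensor still responds to your media.

Keep the native form in that pilot, because support for the brightening effect comes from a single human cell background and the cause is not settled. Don't assume it carries over to your parental line, heated cultures or another reporter enzyme.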